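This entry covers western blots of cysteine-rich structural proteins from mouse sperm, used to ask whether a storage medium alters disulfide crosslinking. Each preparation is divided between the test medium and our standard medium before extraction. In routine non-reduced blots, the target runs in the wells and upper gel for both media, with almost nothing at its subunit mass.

1. Extract without reductant, adding 100 mM N-ethylmaleimide, because free thiols can form new bonds during handling. If non-reduced lanes now show a measurable mixture, compare those directly.
2. Otherwise, distribute each extract across graded reductant. Lightly and heavily linked subunits look alike both unreduced and completely reduced, whereas partial reduction should release the former sooner.
3. Try 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS buffer, in a fume hood. These doses are unvalidated, and reach high because ordinary reducing buffer may only partly dissociate such proteins.
4. Hold protein concentration, timing and heating constant, since each affects reduction.
5. Run the media in adjacent lanes at every dose. Shield the unreduced pair with a reductant-free negative control, because reductant diffuses.
6. Blot the gel with its wells to retain large species, and score oligomer/(monomer + dimer + oligomer). Confirm that this falls with dose and that the media rank consistently.
7. Replicate with other animals at one dose giving both forms in standard medium. Record the outcome as reductant resistance, since bonds are not counted directly.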